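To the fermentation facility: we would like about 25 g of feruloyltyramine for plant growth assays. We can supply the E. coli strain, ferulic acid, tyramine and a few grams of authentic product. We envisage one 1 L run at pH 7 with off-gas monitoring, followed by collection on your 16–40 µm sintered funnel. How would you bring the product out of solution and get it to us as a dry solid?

Thanks for the details. Your request couples a precipitation to a filtration, so we must choose the first for the sake of the second. It is customary to ease a solid out of solution by offering it ready-made particles. If these are very numerous, though, each gains little mass, and the resulting fine slurry can seal a filter.

Your authentic product would be the natural seed, and we'd ask you to keep it as an analytical standard. In this conversion, seeding with pure or crude material flattens the peak in dissolved product but gives broth that clogs readily. That experience is limited, and fine particles remain a conjecture. Since seeds also leave the titer unchanged and don't stop respiration from dipping, we'd be putting your delivery at risk for little return.

We will let the product nucleate on its own. After enzyme expression, at OD600 50–75 and 22–28 °C, we'll feed ferulic acid at about 5 mM/h with 10% excess tyramine. Dissolved product should briefly reach seven to ten times its apparent solubility. Don't be alarmed if the CO2 output halves early on, as it normally rebounds within five hours. We'll vacuum-filter as soon as the run ends, wash once or twice with 30–50 mL of 2% HCl, and dry the cake for you.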